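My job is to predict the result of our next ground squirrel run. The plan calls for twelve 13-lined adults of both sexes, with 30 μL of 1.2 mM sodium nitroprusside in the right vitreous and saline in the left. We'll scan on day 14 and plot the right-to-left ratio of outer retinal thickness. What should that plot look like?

Both halves of my ratio come from one dosed animal. A ratio tracks its numerator only while the denominator holds still, and if treatment lowers both, it drifts back towards one.

Can I count on the left retina holding still? Not with this drug. At damaging doses it can injure a squirrel's saline eye too, though the cause is unknown. So I expect some ratios below one and others near it. Two intact retinas give 1.0, but so do two that have each lost 30%. I could end up underestimating both the severity and the number of responders.

I need a denominator that the drug can't touch. I'll ask for baseline volume scans and calculate 1 − day 14/baseline for every eye. I'll also ask that some animals be randomized to saline in both eyes, balanced for age and season. Then I'll plot three sets of losses, for drug eyes, their fellows and saline-only animals, and judge each of the first two against the third.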